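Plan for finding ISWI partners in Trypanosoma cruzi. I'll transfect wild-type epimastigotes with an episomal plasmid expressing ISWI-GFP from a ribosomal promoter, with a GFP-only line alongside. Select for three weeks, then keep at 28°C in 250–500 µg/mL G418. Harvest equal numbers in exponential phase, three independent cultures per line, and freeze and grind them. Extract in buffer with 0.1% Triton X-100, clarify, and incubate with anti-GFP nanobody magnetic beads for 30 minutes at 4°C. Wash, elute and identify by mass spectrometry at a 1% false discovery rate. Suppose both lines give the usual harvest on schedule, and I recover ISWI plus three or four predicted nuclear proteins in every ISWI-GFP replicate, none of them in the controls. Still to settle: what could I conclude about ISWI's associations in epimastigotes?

What the mass spectrometer reports is peptides from whatever stays on the beads, so I need to ask what else could put the same nuclear proteins there. Proteins that bind the beads, nanobody or GFP should also appear in my GFP-only samples. That control doesn't mimic ISWI's concentration on chromatin, though, so DNA or nucleosomes could bridge unrelated proteins to it. If ISWI had no stable partners and I were merely recovering chromatin, I'd expect histones and a broad, variable collection of abundant nuclear proteins. The same three or four proteins in every replicate look much more like a discrete complex. Repeating the pull-down with nuclease would test this, but I don't think bridging is the likely explanation.

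I also wonder whether extra tagged remodeller makes the cells abnormal. To undermine the result, it would have to disturb them enough to create reproducible new associations. Both lines give the usual harvest on schedule under the same selection, which argues against substantial toxicity, and a differentiation defect would matter little for a claim about growing epimastigotes. Excess ISWI is more likely to remain unpartnered or compete with the native protein, lowering partner recovery and distorting apparent stoichiometry. Similarly, weak or tag-sensitive interactions could be lost, which would shorten my list without discrediting the proteins on it.

I would therefore conclude that these three or four proteins associate specifically and reproducibly with tagged ISWI in epimastigote extracts, and are probably components of one or more native ISWI complexes. I couldn't yet say that each binds ISWI directly, that all occupy one complex, or that the list is complete or applies to other life stages. Reciprocal pull-downs, ideally with a partner tagged at its own locus and recovering native ISWI, would be my next step towards establishing complex membership.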